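In female Drosophila from several flight-impaired mutant lines, traced nerve length on the dorsal longitudinal flight muscles rises or stays level with age while the fraction of boutons (nerve terminal swellings) carrying synaptic markers falls. Screening for shorter nerves misses this decline.

The usual tracing stain, anti-HRP, labels neuronal membrane, including boutons without detectable synaptic markers. Length therefore probably hides deteriorating synapses, although aged mutant tissue might instead stain poorly for the markers. Why length rises is unknown.

In such mutants, score markers. Presynaptic Synapsin detects the decline consistently, and postsynaptic dPak nearly as often. Marker loss can occur without a detectable flight defect, so measure flight too.

For a new line, start with this workable pilot.

1. Age females of the line and its genetic background control to days 3 and 21 at 29°C, with at least four flies per group. The Oregon-R background gains length on its own.
2. Co-stain with anti-HRP and anti-Synapsin (3C11, 1:25), incubating primary antibodies for 48 hours at 4°C. When adding anti-dPak, use 1:2,000.
3. Image anterior muscle fiber D in 30 confocal slices, 1.0 µm apart, starting from its surface, at 63× with 2.5× zoom. Keep settings identical.
4. Working blind, trace length and identify boutons by anti-HRP alone, so that marker-negative boutons count.
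5. Calculate 100 × positive boutons / all boutons for each fly, first trying a threshold fixed from young controls. Compare the line's change with its background's.

If the Synapsin fraction falls more than in controls while length holds or rises, make markers primary and add dPak. If both fall beyond controls, length is usable in that line. If only length changes, keep tracing and check dPak. If controls change equally, suspect normal aging, background or staining. If neither changes but flight fails, examine dPak, muscle and physiology.

Do not assume that length will rise. It rises with glial cora knockdown, but falls with muscle serrate knockdown, with motor neuron futsch knockdown and in the poorly flying wild-derived line DGRP 91. How markers behave in these lines, and what sets the direction of length change, are not established. Tracing alone is right for measuring nerve coverage itself, or for following retraction in a line already shown to shorten under your protocol.

For males, other fibers, ages, temperatures, knockdowns, disease models or other adult neuromuscular junctions, never treat preserved length as proof of health. Run the pilot, adapted to your conditions, before choosing a readout.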